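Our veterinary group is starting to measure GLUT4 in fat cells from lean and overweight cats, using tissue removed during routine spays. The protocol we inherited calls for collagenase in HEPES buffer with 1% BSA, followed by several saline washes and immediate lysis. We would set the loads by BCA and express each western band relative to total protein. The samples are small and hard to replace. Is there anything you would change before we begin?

Fat cells contain so little protein that a trace of BSA buffer can supply much of what you measure, and additional washes will not reliably remove it. Your GLUT4 ratios would read low, while antibody bound to albumin at 60–65 kDa could mimic the real band near 54 kDa.

Since you lyse immediately, prepare both the collagenase mixture and the washes without BSA. Little evidence exists on yield, although no loss is apparent. Halve your first generous sample, digest it each way, and check cell recovery and BSA signal.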